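A strong band, at the same height with antibodies from two suppliers, can still be the wrong protein. I've been reading that such antibodies probably share a cross-reaction, because they recognise overlapping regions of their target.

Likewise, two calcineurin inhibitors can both understate how much a tolerant fungus needs that enzyme, as deleting its gene reveals. Possibly both are poorly taken up or pumped out. Each pair seems to have a single way of failing.

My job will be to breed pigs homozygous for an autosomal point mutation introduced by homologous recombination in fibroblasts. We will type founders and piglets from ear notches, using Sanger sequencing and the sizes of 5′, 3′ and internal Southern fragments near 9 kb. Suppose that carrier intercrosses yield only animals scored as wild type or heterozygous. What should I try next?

My assays also lean on one thing, the disappearance of normal sequence, so their agreement could be one mistake repeated. Like the antibodies, they might detect something real that I misidentify.

In mice, targeting can make a tandem duplication that outspans the fragments and keeps a normal copy. If our pigs have one, homozygotes will look heterozygous, and I could wrongly declare the mutation lethal.

Correct fragments and mixed peaks never proved replacement in the founders. Before searching for dead embryos, I'll run digital PCR against a reference gene, setting wild type to two copies. Clean carriers should have two. A duplication predicts three in heterozygotes and four in the missing homozygotes.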